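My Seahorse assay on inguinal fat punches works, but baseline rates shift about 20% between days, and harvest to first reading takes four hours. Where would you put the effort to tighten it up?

I'd put the effort into plate design first. A 20% shift between days is ordinary for tissue punches, and matters little if every plate carries all your groups. Use four to six punches per animal per condition, average them, and include day as a block in the analysis.

Next, make the four hours consistent, and shorter where that's easy. Time one run to find the waiting, then have medium and injections ready before the first cull and calibrate the cartridge while you punch. Around two hours is a reasonable target for a few mice. Hold tissue in the same medium at the same temperature, and alternate groups during harvest. If punches wait on ice, try half in nutrient-containing DMEM at 37°C and compare baselines on one plate. Hours of chilling lower mouse inguinal fat's basal heat output even after rewarming, though Seahorse rates may not follow.

After that, standardise the sampling site. Fat near the inguinal lymph node is more beige, so a small change in position can move the baseline. Use a sharp punch, cull at the same time of day, keep to one BSA lot and set the medium's pH at 37°C.

Your existing runs can show which matters most. If baseline falls with time since harvest, work on speed and holding conditions. If whole plates shift regardless of delay, check medium, cartridge hydration and background wells. If mice on one plate differ enough to explain the daily shifts, you're mostly seeing biology, and more animals will help more than protocol changes.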